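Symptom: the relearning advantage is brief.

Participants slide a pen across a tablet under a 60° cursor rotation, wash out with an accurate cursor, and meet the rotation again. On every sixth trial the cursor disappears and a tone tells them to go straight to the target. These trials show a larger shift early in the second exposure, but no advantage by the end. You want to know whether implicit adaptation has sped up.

Likely cause: Participants do not always drop their aim at the tone. Because they recall their strategy quickly, more aiming leaks in early in exposure two. This can produce apparent savings while implicit adaptation is unchanged or smaller. The pattern suggests leakage without proving it.

Fix: Rerun without the tone trials. Collect intended aim before every reach in both exposures, and calculate hand angle minus aim. Alternatively, fix the cursor's path 15° off target, explain this, and have people ignore it and reach straight. Confirm either measure with ten closing no-feedback cycles after matched pauses.

Wash out a rotation with at least as many accurate-feedback cycles as training cycles. For the fixed path, reverse it until median hand angle holds within 5° for six cycles, then give at least thirty accurate cycles. Check for rebound after one-minute rests. Compare predefined windows two-sided.

If relearning is now smaller: Washout feedback alone can remove a few degrees. Compare against a first-exposure group given equal accurate-feedback practice before crediting the earlier rotation.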